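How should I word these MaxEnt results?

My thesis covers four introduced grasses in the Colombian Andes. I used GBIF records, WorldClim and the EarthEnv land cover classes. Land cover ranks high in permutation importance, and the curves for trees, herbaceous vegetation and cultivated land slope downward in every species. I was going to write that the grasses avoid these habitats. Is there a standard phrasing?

Make one more map before choosing your words. Those predictors reflect both cover and agreement between source maps. When the sources disagree, no class scores highly, so plants growing there appear to shun everything. Four species declining across such different classes suggests this possibility.

For each pixel, take the maximum over all land classes, including unused ones and omitting open water. Display it alongside suitability, and plot its distribution at occurrences against background points. There is no fixed cutoff. Cloudy Andean slopes are a likely trouble spot.

If your best sites have comparatively low maxima, write: "The grasses were predicted mainly where land cover was ambiguous." Claim neither avoidance nor a liking for edges. Mosaics, ill-fitting categories and misclassification look alike here, even to a diversity index. Their relative roles are unknown until you consult field records or finer, independent images.

Also try climate alone, and measured vegetation structure instead of the classes, comparing area, overlap and AUC. Permutation importance only tells you that the model relies on a layer.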